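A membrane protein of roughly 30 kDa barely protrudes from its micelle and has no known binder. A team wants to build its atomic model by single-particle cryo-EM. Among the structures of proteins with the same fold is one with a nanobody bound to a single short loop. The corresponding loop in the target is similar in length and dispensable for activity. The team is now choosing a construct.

A hasty BRIL fusion could yield a sharp Fab and an unbuildable target.

Question 1. Why would that happen?

Fusion junctions can bend, so aligning the Fab blurs the protein.

Question 2. What should the team try first?

They should graft the relative's loop and supporting residues onto the target, in register and without linkers. They should then bind its nanobody, adapted to accept the universal Fab NabFab, and add that Fab.

Question 3. How will they know it worked?

The target's helices should show side chains. Evidence is limited to one protein, so they must check this and activity.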